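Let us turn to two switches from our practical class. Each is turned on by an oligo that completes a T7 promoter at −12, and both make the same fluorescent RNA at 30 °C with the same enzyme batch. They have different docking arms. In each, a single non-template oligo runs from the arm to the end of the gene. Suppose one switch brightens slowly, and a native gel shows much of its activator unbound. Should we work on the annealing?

Yes, we should. Recall that a properly annealed switch can be slow when its −12 nick lies in the non-template strand. That placement tends to double response time, while a template nick behaves much like an intact promoter. But both of our non-template strands are single oligos. Both nicks are therefore in the template strand, and strand choice cannot explain the gap. Take the gel at face value. Check the oligo concentrations, confirm that the docking arm pairs stably, reanneal with at least one activator per gene, and measure the early slopes again.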